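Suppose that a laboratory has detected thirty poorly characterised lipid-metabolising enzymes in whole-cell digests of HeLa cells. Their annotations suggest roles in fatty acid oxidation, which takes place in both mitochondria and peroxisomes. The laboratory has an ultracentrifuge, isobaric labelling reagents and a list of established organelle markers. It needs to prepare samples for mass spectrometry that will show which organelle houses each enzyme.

Use differential centrifugation. Lyse gently in detergent-free isotonic sucrose, clear at 200 × g, and collect nine successively harder pellets, ending near 120,000 × g, plus the supernatant. Compare sum-normalised enzyme profiles with markers. Although the pellets are impure, peroxisomal and mitochondrial profiles can differ clearly, probably because sedimentation scales with diameter squared.

An 8–18% equilibrium iodixanol gradient can resolve them less well, although in mouse liver, pelleting followed by denser iodixanol works, with peroxisomes banding denser. Pelleting struggles most with peroxisome/endoplasmic reticulum (ER), ER/plasma membrane and lysosome/mitochondrion. These rankings rest on one human line and laboratories differ, so pilot your markers first.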